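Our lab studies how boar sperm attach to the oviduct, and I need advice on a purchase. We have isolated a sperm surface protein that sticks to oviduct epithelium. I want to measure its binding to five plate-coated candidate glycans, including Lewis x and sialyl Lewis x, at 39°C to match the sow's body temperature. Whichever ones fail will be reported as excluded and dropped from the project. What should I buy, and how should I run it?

Buy ten conjugates, so that each glycan is represented on polyacrylamide and on human serum albumin, and add the two carriers without glycan. With only one version, you could discard the real ligand because its spacer, density or adsorption did not suit your protein. Support for this effect is still scant, but paired wells let you look for it directly.

1. Choose products that include the precursor chain, and record their structures, spacers and loading.
2. Coat at roughly 10 µg/ml. Confirm coating, bearing in mind that this does not demonstrate access for your protein.
3. Titrate at 4°C as well as 39°C, since cold can reveal weak interactions. Subtract the appropriate carrier blank and compare within carriers.
4. Seek corroboration on cells transfected with the relevant glycosyltransferases, against empty-vector controls.
5. Block hits by preincubating with soluble conjugate, initially around 400 µg/ml, with a non-binder in parallel.

Keep any candidate that binds specifically and reproducibly on either carrier, and report the conditions without averaging. Drop one only when all four properly controlled conditions are blank and the cells raise no contradiction.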